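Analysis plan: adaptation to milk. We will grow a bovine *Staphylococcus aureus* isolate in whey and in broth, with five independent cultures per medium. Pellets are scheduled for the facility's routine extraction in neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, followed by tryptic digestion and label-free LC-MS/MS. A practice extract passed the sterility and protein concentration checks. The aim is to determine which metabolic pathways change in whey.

Pathway analysis can only use proteins that were measured, so extraction will be settled first. In *S. aureus*, this TFA treatment can forfeit about two-thirds of the peptide identifications available by bead-beating, even when killing is complete and protein yield looks ordinary. Evidence across strains is thin, so we will check our isolate.

1. Divide one culture from each medium into three TFA and three bead-beating preparations of about 2 OD units each.
2. For bead-beating, heat cells in 500 µL of 2% SDS at 95 °C for 10 minutes. Beat with 0.1 mm silica beads (3 × 45 seconds, 6.5 m/s, 90-second rests), clarify, clean up by SP3 and digest. Confirm inactivation separately.
3. Inject equal peptide amounts under identical settings, and search without match-between-runs, which can mask losses.
4. Compare fully cleaved peptides, replicate precision and proteins with at least two peptides. All study samples will be bead-beaten unless TFA gives comparable depth in both media.

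We will then test differential abundance and pathway enrichment, using the quantified proteins as the background.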